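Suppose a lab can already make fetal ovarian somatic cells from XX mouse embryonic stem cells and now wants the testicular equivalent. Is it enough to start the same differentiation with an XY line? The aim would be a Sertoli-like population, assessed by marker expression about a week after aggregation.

Changing the line is not enough. Under those conditions XY cells also take a female-like path, expressing plenty of Foxl2 and inducing Amh only partly. Going from 2 to 100 ng/mL FGF9 has no appreciable effect.

The fix is to activate WNT early and block it later. Counting from aggregation of epiblast-like cells, use the ovarian recipe through day 4, including the first two days of 14 μM CHIR99021 that induce Nr5a1. Then add 20 μM IWR1, with 20 ng/mL BMP4 and 2 ng/mL FGF9. Stick with IWR1, as other WNT inhibitors are unproven here.

Cells high in Nr5a1 and Sox9 emerge by day 6 and multiply in number by day 8. Count them then, but since a related Pax8-positive lineage shares both markers, also measure Amh and Foxl2 in Nr5a1-positive cells. Sorted cells can support haploid germ cell production in cultured testes, although that is demonstrated for a single reporter line.

Adopt the treatment when, compared with a vehicle control, the count and Amh go up and Foxl2 goes down.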